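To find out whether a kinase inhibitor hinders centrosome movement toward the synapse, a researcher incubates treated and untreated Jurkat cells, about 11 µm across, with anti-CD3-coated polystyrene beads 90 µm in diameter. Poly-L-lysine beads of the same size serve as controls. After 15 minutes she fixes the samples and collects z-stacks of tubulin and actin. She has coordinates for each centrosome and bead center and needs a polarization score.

Begin with what produces a short distance. Either the centrosome travels to the contact, or the bead enters the cell. The second route matters with 4.5 µm anti-CD3 beads, which Jurkat cells can efficiently engulf. Here each bead is about eight times wider than the cell and cannot be enclosed, so the ordinary distance measurement applies.

1. Let m be the centrosome's position and c the bead's center. With a radius of 45 µm, the distance to the stimulatory surface is d = |m − c| − 45 µm.
2. Because the bead stays outside, d is the centrosome's height above the surface on which the synapse forms.
3. Spreading reduces that height even without directed movement. Therefore, measure cell height h along the same radial line and calculate d/h.
4. This ratio approaches zero at the contact and one at the far side of the cell.

She should compare d and d/h between treated and untreated cells across independent experiments, using the poly-L-lysine controls as the baseline. Larger values of both with the inhibitor support impaired polarization.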